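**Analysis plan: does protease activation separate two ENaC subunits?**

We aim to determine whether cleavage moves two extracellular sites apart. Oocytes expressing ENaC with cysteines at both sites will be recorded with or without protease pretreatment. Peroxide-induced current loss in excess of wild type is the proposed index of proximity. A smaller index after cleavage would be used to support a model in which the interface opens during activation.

The index must first be shown to depend on both cysteines. Peroxide can inflict extra, DTT-resistant inhibition on oocyte-expressed ENaC bearing only one engineered cysteine, so subtracting wild type can leave a signal unrelated to proximity.

Both pretreatment arms will therefore include wild type, each single mutant and the double. Recordings at −100 mV will proceed from stable baseline through 0.045% peroxide (3 minutes), wash (1 minute), fresh 10 mM DTT (2 minutes) and 10 µM amiloride. We will calculate after/before ratios of amiloride-sensitive current and examine the singles first.

Excess, DTT-resistant loss in either single will disqualify peroxide for this pair. Both arms will then be repeated with all constructs in fresh oocytes, initially using 1 µM copper sulfate (40 seconds), a wash and 10 mM DTT (1 minute). Qualifying responses will be reported as copper-induced linking, which need not match a complete disulfide's effect.

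Only inhibition that requires both cysteines, remains after washout and reverses with DTT will enter the comparison of cleaved and untreated channels.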